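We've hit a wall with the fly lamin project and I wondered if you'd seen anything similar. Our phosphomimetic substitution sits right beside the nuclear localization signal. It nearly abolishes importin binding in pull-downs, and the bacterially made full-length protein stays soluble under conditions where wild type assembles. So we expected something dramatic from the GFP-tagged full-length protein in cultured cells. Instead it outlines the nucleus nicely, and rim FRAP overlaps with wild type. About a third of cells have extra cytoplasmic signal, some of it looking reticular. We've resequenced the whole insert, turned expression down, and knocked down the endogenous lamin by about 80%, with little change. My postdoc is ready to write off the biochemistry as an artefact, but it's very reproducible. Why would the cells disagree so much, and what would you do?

My best bet is that both results are right and farnesylation is masking the defect. Assuming this is lamin Dm0, its CaaX motif anchors it to membranes in cells, whereas the bacterial protein is unmodified. It could then outline the nucleus and recover slowly without assembling properly. The reticular signal is probably ER, so some of the rim may be outer nuclear membrane.

I would change the CaaX cysteine to serine in both wild type and mutant, keeping GFP at the N terminus. Unanchored wild type should be nuclear, though with a weaker rim. An import defect should now leave the mutant cytoplasmic, and an assembly defect should make it faster in FRAP and easier to extract. If it stays out, add an SV40 NLS to both to test assembly separately.

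Meanwhile, stain your existing cells with anti-GFP after digitonin (start around 20 to 40 µg/ml for five minutes on ice) or Triton, using a nucleoplasmic antigen to check envelope integrity. Mutant rim staining with digitonin alone means it faces the cytoplasm.

If it is inside, it may have entered during mitosis or through residual import, perhaps paired with the remaining endogenous lamin. Follow a short induction in cells that haven't divided. If the unanchored proteins also behave alike, partners may be rescuing the mutant, so try importin binding in lysate.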